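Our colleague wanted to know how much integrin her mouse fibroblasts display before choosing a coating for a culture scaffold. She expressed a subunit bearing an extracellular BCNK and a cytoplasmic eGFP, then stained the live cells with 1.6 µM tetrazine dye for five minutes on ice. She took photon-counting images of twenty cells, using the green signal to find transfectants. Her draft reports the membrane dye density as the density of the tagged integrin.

Accepted as written, the draft could understate the integrin density about fivefold. It counts only molecules that reacted. Despite the speed of this chemistry in solution, cell-surface labeling has only a minute or two of rapid progress before becoming very slow. Restaining for longer or at 37 °C would recover little, while stronger dye offers limited gains and may hurt the fibroblasts.

Her green channel already holds the reference she needs, provided neither detector was saturated. She should determine count rate per molecule, B, for eGFP and dye by fluorescence correlation spectroscopy in solution at the original settings. The dye standard needs 30 minutes with 500-fold excess BCNK beforehand to lift tetrazine quenching.

Using a common membrane mask, she can then compute N = mean counts / (pixel dwell time × B) for each channel. The labeled fraction is N(dye) / [N(eGFP)/0.8], and her reported density should be divided by it.

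Not every laboratory sees the same shortfall, so anyone revising the draft should verify the fraction in these fibroblasts instead of simply multiplying by five.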